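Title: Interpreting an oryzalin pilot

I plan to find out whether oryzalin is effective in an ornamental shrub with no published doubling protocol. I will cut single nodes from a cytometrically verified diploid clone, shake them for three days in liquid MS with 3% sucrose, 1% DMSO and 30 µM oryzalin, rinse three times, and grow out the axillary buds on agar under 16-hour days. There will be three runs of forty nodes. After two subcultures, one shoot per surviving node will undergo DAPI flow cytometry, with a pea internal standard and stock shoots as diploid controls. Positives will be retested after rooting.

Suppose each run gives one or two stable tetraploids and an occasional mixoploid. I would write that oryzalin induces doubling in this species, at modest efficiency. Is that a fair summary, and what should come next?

Let us picture the claim proving wrong even though every histogram was clean. We would have roughly three to six tetraploids from 120 nodes, or 2.5 to 5 percent, and either their ploidy or its cause would have been misjudged.

Ploidy looks secure. Diploid nuclei in G2 or endoreduplicated cells can give a 4C peak, but they leave a 2C peak too, and the pea standard and stock shoots fix its position. A chimera could pass as tetraploid initially, although two subcultures and retesting after rooting make that much less likely. Sampling one shoot per node may miss some events, but that would only understate the yield.

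The cause is less secure. Our stock shoots were never cut, shaken for three days in sugary medium with DMSO, and regrown alongside the treated nodes. They therefore cannot tell us how often the procedure yields tetraploids without oryzalin. Organized axillary meristems are usually stable, which favours your interpretation. However, wounding and submersion can damage buds and encourage adventitious shoots from cells that have already doubled, and these can be hard to distinguish from axillary growth. A diploid reading on the clone does not exclude such cells in its stems. In an untested species, even a background of roughly one or two percent could explain much of our small yield. That background would recur in all three runs, and its tetraploids would remain stable after rooting.

I think oryzalin is the likelier cause, but the risk of crediting it with background doubling is too large for the proposed sentence. For now, we should write that stable tetraploids were recovered from 2.5 to 5 percent of treated nodes. Next, we should repeat the treatment with one addition, a matched arm containing 1% DMSO without oryzalin, using roughly 200 to 300 nodes per arm because events are rare. A clear excess over that arm would justify saying that oryzalin induces doubling.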